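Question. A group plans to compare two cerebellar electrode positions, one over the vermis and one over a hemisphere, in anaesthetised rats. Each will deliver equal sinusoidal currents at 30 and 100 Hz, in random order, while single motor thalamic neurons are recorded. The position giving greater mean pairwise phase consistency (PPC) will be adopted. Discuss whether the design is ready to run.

Model answer. The decision rests on an index that treats all of a neuron's spikes as one population. When a population contains subgroups that respond differently, a striking effect can leave little trace in the overall figure. For instance, thawed cartilage microtissues can lose their entire surface layer and still show good viability, because the living interior outnumbers it.

The subgroups here are spikes fired at different phases. PPC averages the cosine of the angle between pairs of spikes, so pairs within a tight cluster score about +1, while pairs from opposite clusters score about −1. Two equal, opposite clusters therefore give roughly zero. The group could reject the better position simply because it drives both clusters.

This is a real risk, since cerebellar stimulation often locks thalamic neurons to two phases half a cycle apart, particularly where it works best, around 100 Hz. The analysis must change first. For every neuron, position and frequency, the group should inspect the histogram and calculate PPC on both raw and doubled phases. Responsiveness should be judged from the larger value, with its chance level found by repeating the calculation using false cycle lengths unrelated to the stimulus or its harmonics. The positions can then be compared on responder counts and on both scores.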